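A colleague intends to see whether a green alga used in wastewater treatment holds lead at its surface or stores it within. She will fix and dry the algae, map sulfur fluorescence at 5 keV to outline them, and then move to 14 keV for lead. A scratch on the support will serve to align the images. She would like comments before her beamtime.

I would reverse her scans. Fixed, dried HeLa cells can appear to contract while being mapped at 5 keV. Should algae do likewise, surface lead could seem stored within, and matching the scratch would not repair that. The reversed order is practical, though not established as better. Reports from different labs are mixed, so she should compare scanned and unexposed algae in stage photographs taken before and after, discounting edge overlays if sizes change. My advice is to collect lead at 14 keV first and finish with sulfur.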